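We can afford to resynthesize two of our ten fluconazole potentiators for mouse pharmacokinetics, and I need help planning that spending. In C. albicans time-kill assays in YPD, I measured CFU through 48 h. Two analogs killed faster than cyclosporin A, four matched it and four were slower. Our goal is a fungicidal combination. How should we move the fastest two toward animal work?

Hold the synthesis order for one more assay, because the fastest two may be the wrong two. With fluconazole, cyclosporin can produce a steep fall followed by regrowth on the third day. Another partner with the same initial fall can keep counts at the detection limit. Your data cannot yet tell you which pattern each analog follows.

1. Confirm that your strain is tolerant. Its fluconazole MIC should rise more than twofold between 24 and 72 h, or this comparison may be uninformative.
2. Retest all ten analogs in replicate from about 10⁵ CFU/ml, with untreated and single-agent controls. Add fluconazole plus brefeldin A as a comparator for durable killing. Beating a cyclosporin culture that has regrown proves little.
3. Count every flask at 0, 24, 48 and 72 h, including those that seem cleared. Plate washed cells without drug, using 100 µl neat for a 10 CFU/ml limit and broad dilutions to catch recovery.
4. Subtract the log₁₀ count at 72 h from the log₁₀ starting count. Let this figure direct your budget, with three logs as the fungicidal bar.
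5. Calculate rebound by subtracting the lowest log₁₀ count from the final one, and weigh it against replicate variation. Keep first-day killing in its own column.
6. If several analogs end below detection, they are tied. Plate more volume or reduce their doses to separate them, and extend the run if the order is still shifting.
7. Put the finalists through a 72 h dose matrix. Spot 2 µl from each resuspended well onto drug-free agar and check recovery after 24–48 h, remembering that rare survivors can escape detection.

Then order the best two, and measure exposure before testing efficacy, since lasting killing in broth does not establish benefit in mice. Support for the regrowth pattern is limited to a narrow set of culture conditions, so rely on your own completed curves.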